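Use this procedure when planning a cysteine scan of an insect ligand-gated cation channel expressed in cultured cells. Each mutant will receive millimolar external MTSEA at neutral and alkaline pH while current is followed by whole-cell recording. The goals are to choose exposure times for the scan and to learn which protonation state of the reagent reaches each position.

Dilute the reagent at fixed pH before predicting any rate or interpreting a pH shift. At position 679 of closed rat TRPV1, modification follows charged MTSEA, yet moving 2 mM reagent from pH 7.4 to about 10 cuts that form at least tenfold and the rate only twofold. Your channel needs its own check, since that factor may differ.

1. Prepare MTSEA just before use, because it hydrolyzes. To scavenge reagent that crosses the membrane, one option is 40 mM L-cysteine in intracellular solution made daily.

2. Alternate sweeps with and without reagent, and read inhibition after washout. These controls separate modification from rundown and reversible block.

3. Measure the time constant τ at 2 and 0.1 mM, both at pH 7.4. This is the most important step. Roughly twentyfold slowing justifies ordinary scaling within that range at that pH.

4. If the slowing is much smaller, try fitting τ = τmin × (1 + K/C), with C as active concentration. On a plot against 1/C, τmin is the intercept and K is slope divided by intercept. Leave the intercept free, since forcing it to zero restores the scaling that just failed.

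5. Predict τ at a third concentration and then measure it, because any two points fit a line.

6. As one way to identify the active form, repeat both doses near pH 10. Plot τ against the inverse concentration of each form and favor the one that better accounts for the trend. The charged fraction is 1/(1 + 10^(pH − 8.5)). Check the final pH with a meter, since the drop from pH 7.4 is tenfold at 9.5 but thirtyfold at 10.0.

7. If comparing open and closed channels, dilute until both rates respond and confirm that their ratio holds. A ratio that shifts with dose cannot be read simply as accessibility.

8. Set exposures by ordinary scaling if step 3 supports it, or by the fit if step 5 succeeds. Otherwise, run the scan in a range where rate is proportional to concentration.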